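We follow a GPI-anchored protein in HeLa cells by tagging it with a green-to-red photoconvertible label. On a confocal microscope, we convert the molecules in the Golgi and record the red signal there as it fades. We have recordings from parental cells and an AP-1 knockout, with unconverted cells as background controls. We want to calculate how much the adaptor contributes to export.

Start with what removes red molecules. After bleaching correction, and assuming first-order exit with no further arrival,

dF/dt = −(s + b)F, so τ = 1/(s + b).

Here s represents normal sorted export, and b represents drainage through microtubule-dependent, apparently unsorted tubules. Losing AP-1 can lower s while raising b. Photoconversion reports only their sum, so even a substantial defect can leave τ unchanged.

Removing microtubules suppresses b while allowing normal export to continue somewhat more slowly. Then τ ≈ 1/s′, where s′ is the remaining export rate. This gives the procedure.

1. Prepare both lines with and without 10 µM nocodazole, applied four hours before conversion and maintained throughout.
2. Confirm that the treated Golgi scatters into stacks and that parental cells still export.
3. Use a spectrally separate Golgi marker to target the stacks and mask them all. Record for two hours, checking separately for late arrival of red cargo, which would mimic slow exit.
4. Fit F(t) = A·exp(−t/τ) + C from the peak, where C is the plateau. If nothing declines, report the fraction retained.
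5. Calculate R = τ(knockout)/τ(parental) in each microtubule condition across independent experiments. An R near one that rises toward two in nocodazole would suggest a bypass.
6. With microtubules intact, look for excess tubules and image a normally separate cargo, such as the cation-dependent mannose 6-phosphate receptor. Shared tubules suggest failed sorting.
7. Locate retained cargo with Rab11 and high-resolution imaging, since attached recycling endosomes can lie inside the mask.

In nocodazole, R approximates s′(parental)/s′(knockout). It therefore tests a role in microtubule-independent export, without giving AP-1's share of normal traffic. The evidence comes mainly from synchronized release in HeLa cells and is thin for cargo mixing, so verify the tubules in your own recordings.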